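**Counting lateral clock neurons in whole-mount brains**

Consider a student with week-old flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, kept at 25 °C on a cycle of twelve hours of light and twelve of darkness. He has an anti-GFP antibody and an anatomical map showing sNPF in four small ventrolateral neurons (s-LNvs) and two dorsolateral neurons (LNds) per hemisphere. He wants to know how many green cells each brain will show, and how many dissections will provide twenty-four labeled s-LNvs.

The map suggests that three perfect brains would suffice, but three brains may well provide no labeled s-LNvs. GFP follows the activity of the driver, which may reflect only some of the regulation of the native gene. For sNPF-GAL4, realistic values per hemisphere are about zero s-LNvs and LNds in females, and below 0.5 of each in males. These values already allow for the strong reporter and antibody staining.

The student should start from those values and then check them, since they rest on few observations of a single line. An occasional female cell may be labeled, the apparent sex difference is uncertain, and other insertions or knock-ins may perform better.

He first prepares a small batch of each sex, fixed about eight hours after lights-off (ZT20). Timeless staining reveals the clock neurons, and PDF staining distinguishes the ventrolateral cells. Only after identifying each cell does he score it for GFP. The mushroom bodies, which this driver labels reliably, serve as the control for the cross and stain.

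This pilot supplies r, the positives per hemisphere, and f, the fraction of hemispheres that can be counted. For a target of k cells, he uses the following formula:

Brains required ≈ k/(2rf)

Supposing that r is 0.3 and f is 0.8, twenty-four cells require fifty brains.

When r approaches zero, he should either switch drivers or ask how uncommon labeling is. If n brains contain no positives, the fraction of brains with labeling has a 95% upper limit of 1 − 0.05^(1/n), which is about 18% for fifteen. His report should give animals, hemispheres, identified cells and positive cells.

Any GAL80 added later must be validated with a dependable driver, such as PDF-GAL4 for PDF-GAL80. Blank cells may still hold peptide or active effector, but behavioral conclusions must also allow for other neurons that the driver and repressor share.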